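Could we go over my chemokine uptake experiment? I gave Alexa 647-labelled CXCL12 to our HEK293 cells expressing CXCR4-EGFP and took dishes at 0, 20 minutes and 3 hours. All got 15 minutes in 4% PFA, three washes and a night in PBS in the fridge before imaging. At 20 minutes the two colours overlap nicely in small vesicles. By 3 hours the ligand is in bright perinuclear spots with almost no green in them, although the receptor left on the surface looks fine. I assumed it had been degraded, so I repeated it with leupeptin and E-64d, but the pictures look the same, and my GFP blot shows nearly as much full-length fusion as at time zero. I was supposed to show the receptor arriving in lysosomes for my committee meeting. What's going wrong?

Your receptor is probably there, with its EGFP quenched. Lysosomal EGFP can stay dark after PFA when cells aren't permeabilised, even after storage in PBS, possibly because some acidity remains. That fits the normal surface signal, intact fusion and lack of inhibitor effect.

Take a 3 hour dish, ideally one with inhibitors, and image a field. Add 0.25 mg/mL saponin in PBS at pH 7.4 for 20 minutes at room temperature (or 0.1% Triton X-100 for 10 minutes), wash, and reimage with identical settings. Green appearing in the ligand spots means the tag was there but masked. If detergent strips the ligand, image another dish in PBS with 50 mM ammonium chloride at pH 7.5 to 8.

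If the spots stay dark, stain with anti-GFP and a 568 secondary, which detects the tag even when it cannot fluoresce. If that is also negative, the receptor may have recycled while the ligand went on to lysosomes, or the ligand entered independently. Blocking CXCR4 with 10 µM AMD3100 tests the latter.

For your committee, you also need a marker to show that these spots are late endosomes or lysosomes. Stain all three time points for LAMP1 in the 568 channel, using separate dishes from the anti-GFP and 0.1% saponin throughout. If the green was masked, this permeabilisation should restore it too, so your existing dishes may give you the figure.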